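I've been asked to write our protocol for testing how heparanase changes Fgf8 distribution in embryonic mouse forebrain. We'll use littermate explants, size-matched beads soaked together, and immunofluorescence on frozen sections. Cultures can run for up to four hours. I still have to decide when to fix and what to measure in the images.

Putting in a bead starts a clock, and each fixed specimen gives me just one moment. Wherever accumulation competes with loss, the moment chosen can shrink a difference or even reverse it. People deleting essential genes in mouse sperm precursors face this: wait too long and the deficient cells have died, leaving tissue that understates the deletion.

For me, the thing that might vanish is the early gradient. With only the longest culture, I'd probably report that stripped tissue barely lets Fgf8 spread. Yet its profile starts above control at one hour, before almost disappearing by four. I also can't assume that beads soaked together stay alike. Those in treated forebrain lose roughly half their signal by then, possibly by shedding protein faster or because it is less stable.

The protocol will therefore specify parallel fixation at one, two and four hours. Every explant gets two measurements: a thin band just inside the bead's surface, and 10 µm tissue rings out to 200 µm, both corrected with blank beads. If beads saturate, all groups get the same additional short exposure. I'll test bead signal across treatment and time first, then draw tissue conclusions only from times with matching sources.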